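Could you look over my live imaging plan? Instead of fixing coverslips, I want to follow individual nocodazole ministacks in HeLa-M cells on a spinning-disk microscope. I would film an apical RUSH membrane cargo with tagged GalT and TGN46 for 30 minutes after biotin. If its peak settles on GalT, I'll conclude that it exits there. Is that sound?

Your movie ends too soon. In these cells, cargo can appear parked at GalT yet overlap TGN46 later, possibly because the early peak blends cis and trans-Golgi network pools. Film for 60 minutes at 37 °C, and back any exit claim with immuno-EM at 25 and 40 minutes.

Findings vary among labs, so run a cycloheximide chase out to 90 minutes, checking whether the peak passes GalT while the Golgi still holds substantial cargo. If it does, keep the longer movies and drop the claim that the plateau marks the exit.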